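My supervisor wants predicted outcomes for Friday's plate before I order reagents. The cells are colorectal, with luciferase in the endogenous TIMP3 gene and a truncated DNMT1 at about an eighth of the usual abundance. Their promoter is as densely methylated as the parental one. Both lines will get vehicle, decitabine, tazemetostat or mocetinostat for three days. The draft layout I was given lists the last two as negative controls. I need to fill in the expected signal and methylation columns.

Those negative-control labels assume parental behavior, and could be wrong by an order of magnitude. The remaining DNMT1 evidently maintains methylation, but it may be a poor scaffold for EZH2 and HDAC1/2, leaving TIMP3 primed. I'll look up which interaction regions our allele loses.

For tazemetostat and mocetinostat in the mutant, I'll enter clear induction, perhaps tenfold or more, with unchanged methylation. For decitabine, I'll enter stronger induction with methylation loss. Parental responses should be much smaller throughout. Vehicle will be my negative control.

These expectations rest on a single allele and cell background, and the mechanism is unproven, so I want dose series of all three drugs. I'll center tazemetostat on 1 µM and mocetinostat on 300 nM, then divide each 72-hour reading by that line's own vehicle reading.

Light can't fill in the methylation column, so I'll order bisulfite reagents too. If induction comes without demethylation, I'll check other methylated genes by qPCR and use promoter ChIP to look for H3K27me3 loss with tazemetostat and H3K27ac gain with mocetinostat.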